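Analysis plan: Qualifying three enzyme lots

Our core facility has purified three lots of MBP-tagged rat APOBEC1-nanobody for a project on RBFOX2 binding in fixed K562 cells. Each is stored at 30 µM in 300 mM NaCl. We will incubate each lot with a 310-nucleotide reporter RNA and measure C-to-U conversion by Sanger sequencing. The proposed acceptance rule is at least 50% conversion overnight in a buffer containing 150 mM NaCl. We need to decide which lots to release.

The proposed rule would probably reject every good lot. This purified enzyme can lose all Sanger-detectable activity by 75 mM NaCl, or on cooling to 25 °C, and even favorable conditions yield only about a quarter conversion.

Each 25 µL reaction will instead receive 1 µL of stock, giving 1.2 µM enzyme and 300 × 1/25 = 12 mM NaCl. Other components will bring the total to about 20 mM. Reactions will contain 0.1 µM RNA, 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor, and will run for 16 hours at 37 °C.

A lot will pass if sense-strand T/(C+T) approaches 25% at several cytosines and the no-enzyme control is clean. Values under 5–10% will count as undetected and prompt a review of salt and temperature before any rejection.

Since laboratories have obtained conflicting results, we will also check each lot at 50, 75 and 150 mM. Users will be told to bind and wash in ice-cold PBS, rinse twice in cold low-salt buffer, and edit in that buffer overnight at 37 °C.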